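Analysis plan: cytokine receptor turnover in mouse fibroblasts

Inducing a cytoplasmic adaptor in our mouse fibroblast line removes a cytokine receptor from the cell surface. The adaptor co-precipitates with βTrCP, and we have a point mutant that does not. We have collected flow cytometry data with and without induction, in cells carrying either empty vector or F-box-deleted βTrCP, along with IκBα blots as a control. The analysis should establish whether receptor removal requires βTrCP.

A βTrCP-dependent target can stay fully downregulated at every tested dose of F-box-deleted βTrCP, even while a control substrate is protected. We will therefore score failed rescue as inconclusive, whatever IκBα does. Evidence for such false negatives comes mainly from one adaptor in human cells, so the following steps will test our case directly.

1. For each line and treatment, we will calculate R = surface signal without adaptor / surface signal with adaptor. R = 1 means no activity. Matched baselines matter because the construct can itself lower the readout.

2. We will test MLN4924 and dominant-negative Cullin1. Rescue by both will implicate an SCF ligase.

3. The primary test will be CRISPR knockout of βTrCP1 and βTrCP2 together, since they overlap and knockdown may leave enough to work. We will sequence every allele, subcloning mixed PCR products. If poor growth prevents clone recovery, we will target the WD40 repeats and allow for residual activity.

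4. We will stably restore each paralog separately. This controls for clonal and off-target effects and reveals any preference, like that of HIV-1 Vpu for βTrCP2.

5. We will compare wild-type and mutant adaptor in every line. Their difference should vanish with knockout and return with add-back. A persisting gap will prompt a check for other partners lost by the mutant. Activity retained by both will suggest a ligase-independent route.

6. We will include known dependent and insensitive targets, titrate the receptor, and measure both surface and total protein.

We will conclude that βTrCP is required if R falls toward one in the knockout and recovers with at least one paralog. This will not establish direct ubiquitination. We will turn to other ligases if receptor removal persists in a verified double knockout in which the known target is rescued.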